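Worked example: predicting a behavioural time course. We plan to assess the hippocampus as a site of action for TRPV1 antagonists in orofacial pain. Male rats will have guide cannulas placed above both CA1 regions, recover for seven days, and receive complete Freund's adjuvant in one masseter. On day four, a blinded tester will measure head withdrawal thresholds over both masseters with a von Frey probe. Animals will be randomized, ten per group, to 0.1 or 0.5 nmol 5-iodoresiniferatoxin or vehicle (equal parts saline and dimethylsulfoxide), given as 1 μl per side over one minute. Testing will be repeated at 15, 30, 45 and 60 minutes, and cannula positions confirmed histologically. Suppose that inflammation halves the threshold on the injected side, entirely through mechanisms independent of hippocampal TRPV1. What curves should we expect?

The obvious prediction is three flat, overlapping curves for each side of the face. If the hypersensitivity owes nothing to hippocampal TRPV1, blocking that receptor gives no reason for the threshold to recover.

Could the infusion make the rats generally less responsive and so imitate relief? A microlitre of 50% dimethylsulfoxide may disturb tissue near the cannula, but every group receives it, so it would not separate drug from vehicle. The antagonist itself would have to cause sedation or motor impairment. That is unlikely with at most 1 nmol per rat delivered locally to CA1, since head withdrawal depends mainly on trigeminal and brainstem circuits. General dulling would also reveal itself by raising thresholds over the uninflamed masseter, which is already being measured.

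The plain prediction therefore holds. On the inflamed side, thresholds should stay near half of normal at 15, 30, 45 and 60 minutes, while the opposite side stays near its own pre-infusion value. Apart from scatter and any small shared drift from repeated testing, both doses should track vehicle throughout.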